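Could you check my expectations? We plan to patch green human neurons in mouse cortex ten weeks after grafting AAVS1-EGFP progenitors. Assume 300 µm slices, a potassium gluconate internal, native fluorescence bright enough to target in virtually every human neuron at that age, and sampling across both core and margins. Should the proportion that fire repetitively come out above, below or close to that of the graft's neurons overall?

You are letting a label choose who represents a population, which misleads when the unlabelled members are numerous and different. In cultures given several plasmids, for instance, one marker can't vouch for the rest, because many cells express only part of the set. Grafts have their own coverage problem, since EGFP can be silenced during differentiation, possibly hiding the most mature neurons.

That requires a pool of invisible neurons, however, and you specify that virtually all are targetable at ten weeks. Too few are left out to shift the proportion much. Expect it to be close to the graft-wide value, within sampling error, and patch green cells across the core and margins as planned.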